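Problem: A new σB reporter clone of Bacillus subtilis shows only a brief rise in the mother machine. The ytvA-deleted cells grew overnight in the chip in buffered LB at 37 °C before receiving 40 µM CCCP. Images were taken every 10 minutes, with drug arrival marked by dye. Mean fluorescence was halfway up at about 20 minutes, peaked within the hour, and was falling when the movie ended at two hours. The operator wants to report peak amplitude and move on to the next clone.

The speed and shape of a σB response depend on which energy stressor produces it. A two-hour movie is inadequate with 60 µg/ml mycophenolic acid, which takes about 190 minutes to reach half-maximal fluorescence and then holds a high level. That treatment calls for hours of waiting and a measurement on the plateau.

These cells received CCCP, which blocks ATP production directly. A half-rise near 20 minutes followed by a peak and decline is the expected behaviour at this dose. The movie already contains the response, so report the peak as planned.

1. Set time zero to the arrival of the dye. The pump switch happens earlier and should not be used as the origin.
2. Confirm that the lineages were elongating steadily before treatment, and average each one's pre-stress frames to obtain its baseline.
3. Subtract those baselines and plot the mean across lineages. Locate the maximum, checking that there are lower points on both sides of it.
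4. Read each lineage's baseline-subtracted signal at that time. Keep the window tight, because averaging in the declining frames would understate the amplitude.
5. Inspect the images for dying cells and crowded channels, either of which can create a false peak. Calculate the mean with and without those lineages.
6. Compare the trace with the usual DMSO and ΔrsbP controls to confirm that the rise depends on the drug and on energy-stress signalling.
7. Report the amplitude, its spread among lineages, and the time to peak, together with the dose and flow conditions. Then process the next clone in the same way.

There is no reason to extend this run in search of a late plateau, and the fall in signal does not indicate a faulty clone. Recheck the time course if the compound, concentration or platform changes, since CCCP can need a higher concentration under flow than in flasks.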